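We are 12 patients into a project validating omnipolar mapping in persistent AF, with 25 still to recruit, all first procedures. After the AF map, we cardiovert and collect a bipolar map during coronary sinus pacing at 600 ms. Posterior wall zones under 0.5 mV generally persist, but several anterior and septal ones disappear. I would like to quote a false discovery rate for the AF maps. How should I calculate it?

You cannot get that figure from the present maps. Your reference runs at 100 beats per minute, far slower than a fibrillating atrium. Those anterior and septal sites may really lose voltage whenever they are activated rapidly. I would expect most to come back with fast pacing, though that expectation rests on limited evidence and your remaining patients can test it.

For those 25, follow the 600 ms map with one at 250 ms before ablating. Change nothing else, including sampling density. Require 1:1 capture and pause if blood pressure sags. Anyone who needs a longer interval belongs in a separate analysis.

Match points within 3 mm and use 0.5 mV throughout. Zones that persist at 600 ms are fixed, those recovered only at 250 ms are functional, and those found on neither map are unconfirmed. Quote each share, and add the fixed and functional shares to obtain your reproduced fraction.

Leave the first 12 patients out of that calculation and describe their vanished zones as indeterminate. Avoid presenting functional zones as ablation targets, since benefit has not been established.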